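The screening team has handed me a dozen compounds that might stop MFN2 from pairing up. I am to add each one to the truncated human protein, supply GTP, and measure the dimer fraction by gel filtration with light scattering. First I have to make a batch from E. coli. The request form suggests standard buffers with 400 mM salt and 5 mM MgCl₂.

Those buffers would give me mostly ready-made dimers holding host nucleotide, so a real assembly blocker could look inactive. I need empty monomers. I will therefore leave magnesium out, keep NaCl at 1 M through lysis and Ni-NTA, and dialyze overnight at 800 mM. Only the gel filtration buffer gets 5 mM MgCl₂ and 150 mM KCl. No compound goes in until light scattering shows roughly 50 kDa and HPLC of a denatured aliquot shows no nucleotide, since even a monomer can hold GDP.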